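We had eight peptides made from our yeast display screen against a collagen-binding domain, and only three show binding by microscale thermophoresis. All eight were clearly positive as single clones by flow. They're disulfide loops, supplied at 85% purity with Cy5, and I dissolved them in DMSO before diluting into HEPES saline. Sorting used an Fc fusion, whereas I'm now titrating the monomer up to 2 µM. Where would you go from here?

My best bet is lost avidity. A dimeric Fc fusion on peptide-covered yeast can make even binders with Kds of tens of micromolar look convincing, and a titration ending at 2 µM would miss them.

The quickest test is to stain all eight clones with labelled monomer, alongside the fusion and an unrelated Fc protein. If only your three successes bind monomer, affinity is the likely explanation. Drop any that bind the Fc control.

I would then work through these in order:

- Extend the titration to 50 to 100 µM if solubility allows, with about 20 nM peptide and 0.05% Tween 20.
- Check by LC-MS that the loops are closed, which lowers the mass by 2 Da. If needed, air oxidise at about 0.1 mg/mL and pH 8 in the dark. Keep DTT and TCEP out, including from the protein stock.
- Inspect the capillary scans and traces for sticking or aggregation, which Cy5 encourages. Spin the samples and match DMSO at 2% or less.
- Consider dye interference, and try unlabelled peptide or move Cy5 to the other end before dropping a hit as weak. A dye differs chemically from a protein fusion, so even the end that was tethered on yeast may not tolerate it.

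The 85% purity is unlikely to matter. If thermophoresis stays flat, use the peptides, ideally unlabelled, to compete Fc fusion off the yeast, detecting outside the Cy5 channel, since binding sometimes produces no thermophoretic change.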